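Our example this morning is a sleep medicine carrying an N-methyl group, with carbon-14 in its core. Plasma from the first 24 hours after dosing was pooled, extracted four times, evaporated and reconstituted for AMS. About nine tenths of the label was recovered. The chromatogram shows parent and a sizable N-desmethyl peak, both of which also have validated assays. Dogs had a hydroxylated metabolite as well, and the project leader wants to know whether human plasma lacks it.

Radioactivity recovery tells you how much label you kept, whatever molecule it now belongs to. Suppose that hydroxyl sits on the N-methyl group. During a long workup, formaldehyde can leave, and you have made the N-desmethyl metabolite in your tube. One peak vanishes, a perfectly believable peak grows, and recovery never moves. Even mass spectrometry of that extract will agree.

How do you find out? First, before anyone pools anything, save frozen aliquots. Second, write down what has been seen in vitro, in animals and in earlier human samples, and what each could decay into. A glucuronide without its hydroxylated precursor is a useful hint, though only a hint.

Third comes the part I most want you to remember. Look at fresh plasma before you answer. Thaw aliquots spanning those 24 hours, precipitate once, keep them cold, and evaporate nothing. Run high-resolution LC-MS promptly, side by side with the processed extract. Search your whole list, including parent plus 15.995 daltons and parent minus 14.016, and check retention times and fragments.

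Fourth, compare metabolite-to-parent signals. If a compound disappears with full processing, suspect the preparation. Test conversion by sending blank plasma spiked with standard or incubate down both routes. That matters because this warning rests on little evidence, and the damaging step has not been pinned down.

Fifth, use those validated assays. Divide assay AUC by radioprofile AUC over the same 24 hours, once for parent and once for product. A clearly smaller ratio for the product suggests inflation. Matching ratios cannot rule out a small conversion, or one shared by both methods.

Finally, choose your words. Today you can say "not detected in processed extracts." If only fresh plasma shows it, say "circulating but unquantified," and treat the N-desmethyl amount as possibly both compounds. A number requires a calibrated assay with stability under control. And if you show that it survives storage and workup, you may tell the project leader it is below the detection limit.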